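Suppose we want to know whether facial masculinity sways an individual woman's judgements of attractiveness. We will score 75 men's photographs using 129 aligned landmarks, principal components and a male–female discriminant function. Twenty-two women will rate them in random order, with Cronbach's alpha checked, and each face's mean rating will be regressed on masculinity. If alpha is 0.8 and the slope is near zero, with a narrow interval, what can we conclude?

I'll follow what each step does to the information. Photographing the faces captures skin, hair and expression along with shape. Landmarking discards most of those, alignment usually removes size, and the principal components and discriminant reduce what remains to one male–female axis. That limits the conclusion to shape masculinity, but the score would have to be very poor to erase a strong preference, and I see no reason to assume that. Random ordering simply spreads fatigue and contrast effects across faces.

Averaging the ratings looks like the most harmless step, yet it also removes differences between women, and the question concerns an individual woman. When everyone rates the same faces, the slope of the mean ratings is exactly the mean of their individual slopes. If eleven women strongly favour masculine faces and eleven equally favour feminine ones, I get zero, just as I would if none cared. The interval can be narrow in either case. Even a mixture of moderate likes and dislikes would do it, which is quite plausible for this trait.

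Does alpha protect me? It rises with the number of raters, and 0.8 across 22 women implies an average correlation between two women of only about 0.15. Shared liking for clear skin or a pleasant expression could supply all of that, leaving ample room for opposing responses to masculinity.

I can therefore conclude that these women's average linear preference for this masculinity score is near zero across these faces. I cannot conclude that masculinity fails to sway any individual woman. I would return to the 75 ratings from each woman and fit a mixed model with rater-specific masculinity slopes and a random effect for face, also checking curvature. Substantial slope variation would show individual preferences cancelling, whereas tightly bounded variation around zero would support little individual influence.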